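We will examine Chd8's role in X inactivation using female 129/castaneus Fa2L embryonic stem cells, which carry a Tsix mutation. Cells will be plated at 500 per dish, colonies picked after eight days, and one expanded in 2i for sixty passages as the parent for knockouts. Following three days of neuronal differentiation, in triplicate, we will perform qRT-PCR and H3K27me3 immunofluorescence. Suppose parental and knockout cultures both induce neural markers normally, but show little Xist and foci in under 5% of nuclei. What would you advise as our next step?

A failure shared by parent and knockouts points to something that preceded editing. Slow exit from 2i could delay Xist, but normal neural induction argues against a large delay, and the Tsix mutation should favour Xist upregulation. After three days, foci would be expected in roughly tens of percent of nuclei. Failed staining would not explain the low Xist RNA.

The stronger candidate is loss of one X. Sixty passages represent roughly four to six months, or 200 to 300 doublings. Female ES cells readily produce XO derivatives, and 2i does not protect against this. As an illustration, a 3% advantage per doubling compounds to over a thousandfold across 250 doublings, enough to take a 1% minority above 90%. The picked colony could also have been XO from the start. Such cells differentiate normally but do not initiate inactivation, and every knockout derived from them would inherit the defect.

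The parent has most likely become largely XO, so the result says nothing about Chd8. The next step is to count X chromosomes in parent and knockouts by DNA FISH, supported by 129/castaneus genotyping across the X, including Xist. If loss is confirmed, the knockouts should be remade from early-passage, verified XX cells that form foci, with minimal time in 2i and another count before differentiation. A longer time course is worthwhile only if both Xs remain.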